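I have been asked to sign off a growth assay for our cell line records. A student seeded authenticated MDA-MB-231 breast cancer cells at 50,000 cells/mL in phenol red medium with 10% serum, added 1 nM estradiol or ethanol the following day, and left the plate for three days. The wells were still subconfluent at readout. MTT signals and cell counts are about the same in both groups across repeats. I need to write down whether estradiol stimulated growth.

Most people would first divide the blank-corrected treated signal by the blank-corrected vehicle signal and, finding a value near one, report no stimulation. Before I do that, I should consider whether this plate could be concealing a response.

That happens with estrogen receptor-positive breast cancer cells left in the same medium for days. They appear to release factors that support growth and dampen the effect of estradiol. For such cells I would seed near 10,000 cells/mL and exchange all the medium and treatment at the start and daily, since adding more hormone would not help.

These cells are MDA-MB-231, though, and their identity has been verified. They lack estrogen receptor alpha, so there is no growth response through that receptor for old medium to conceal. A flat result is what I should expect, and daily exchanges would not supply the missing receptor.

I will calculate the usual ratio, give its uncertainty across repeats, and note that the counts agree. My entry will say that 1 nM estradiol produced no detectable stimulation under these conditions.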